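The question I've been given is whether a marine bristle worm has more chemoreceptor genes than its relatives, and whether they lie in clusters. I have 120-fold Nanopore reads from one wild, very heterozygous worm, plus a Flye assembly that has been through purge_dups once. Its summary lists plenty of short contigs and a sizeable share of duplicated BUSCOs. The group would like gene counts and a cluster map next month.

I can't count genes yet. Leftover alleles would pass for paralogs, and contigs broken at allelic forks would split clusters. More purging might improve the counts, but the clusters would stay in pieces. I need to rebuild from reads that mostly represent one allele per locus, and 60-fold should be enough for that.

I'll put the flagged haplotigs, the surplus allelic contigs, back beside the primary contigs and assign reads with LAST and last-split. Haplotig reads get dropped. Everything else, aligned or not, goes into a fresh Flye run. I'll repeat until purge_dups comes up empty, retuning its cutoffs as filtered regions sink to half depth.

Then I'll polish and annotate whichever round best trades contiguity against duplicated BUSCOs while holding completeness, even if it's an early one.

This has only a thin record, in tunicates, so I'll verify that it improves on the assembly I was handed. I'll also map all the original reads and inspect the receptor loci. Half depth there would make me investigate before calling an extra gene.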